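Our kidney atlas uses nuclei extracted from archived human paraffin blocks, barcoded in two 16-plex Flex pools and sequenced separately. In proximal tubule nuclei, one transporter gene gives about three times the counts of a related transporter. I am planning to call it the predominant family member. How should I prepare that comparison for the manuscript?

Three working probes versus one could produce that entire gap. Gene totals hide this, and sibling probes sometimes differ by hundreds of times.

Open the raw probe-level counts and compute means over all called nuclei, zeros included. Keep probes reaching a fifth of their gene's best, using one list for both pools to avoid batch effects. For every nucleus, take the mean of each gene's surviving probes before normalizing.

The cutoff is a heuristic with no demonstrated accuracy gain. Present both versions, and withhold "predominant" if the gap disappears.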